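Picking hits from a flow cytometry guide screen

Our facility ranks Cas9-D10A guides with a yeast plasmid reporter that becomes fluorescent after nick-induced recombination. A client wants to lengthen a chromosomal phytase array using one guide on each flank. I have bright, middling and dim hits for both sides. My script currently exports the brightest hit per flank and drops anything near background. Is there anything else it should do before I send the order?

Best answer: Change the export rule to one bright hit plus middling and dim partners from the opposite flank. Taking both winners risks two strong nicks, which can combine poorly or stop expansion. Your cutoff also discards guides that achieve little alone but could multiply a strong guide's effect.

Fluorescence is a good first ranking, but chromosomal position can alter strength. Have the client measure the guides singly and paired in the final strain, then select by copies gained per generation. That check matters because few pairings have been characterized.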